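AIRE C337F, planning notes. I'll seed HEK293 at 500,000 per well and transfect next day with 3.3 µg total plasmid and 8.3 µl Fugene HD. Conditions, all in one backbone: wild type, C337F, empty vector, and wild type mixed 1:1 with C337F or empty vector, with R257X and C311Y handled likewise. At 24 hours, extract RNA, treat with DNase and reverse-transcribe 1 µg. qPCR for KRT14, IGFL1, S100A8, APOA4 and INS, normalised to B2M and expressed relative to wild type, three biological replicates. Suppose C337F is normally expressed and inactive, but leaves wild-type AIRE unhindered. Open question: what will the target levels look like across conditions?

The qPCR measures target cDNA relative to B2M, averaged over transfected and untransfected cells. HEK293 cells have essentially no endogenous AIRE activity and express these targets weakly, so the signal above empty vector reflects induction by the introduced protein. With no functional AIRE, the targets should remain at that baseline. Residual genomic DNA could raise the floor, but DNase treatment should keep this small relative to wild-type induction.

A mutant plasmid might also lower the ratios nonspecifically, through transfection stress or a shift in B2M. To mimic inactivity, that effect would have to erase a severalfold or greater induction across five genes. This is unlikely with the same backbone, DNA mass and reagent volume, particularly when C337F differs by one residue. Such general suppression should also appear in the mixture of wild type and C337F, where it would pull levels below the matched empty-vector mixture.

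Wild-type dose matters more to reading the pattern. Each mixture contains 1.65 µg of wild-type plasmid instead of 3.3 µg, so a drop from the full-dose value does not imply interference. The wild-type plus empty-vector condition already provides the correct comparison.

Under the stated assumption, wild type alone will be 1 by definition, and C337F alone will be near empty vector for all five targets, with the exact floor varying by gene. Wild type plus C337F will resemble wild type plus empty vector, at roughly half to nearly all of the full wild-type level, depending on how close the response is to saturation. The recessive R257X control should behave similarly, being inactive alone and permitting induction in the mixture. The dominant-negative C311Y control should be near baseline alone and should pull its mixture clearly below wild type plus empty vector. C337F would thus group with R257X, showing loss of function without a dominant-negative effect in this assay.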